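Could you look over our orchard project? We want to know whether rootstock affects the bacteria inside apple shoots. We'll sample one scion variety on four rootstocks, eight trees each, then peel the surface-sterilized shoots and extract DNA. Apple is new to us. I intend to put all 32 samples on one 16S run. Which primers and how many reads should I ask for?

The customary choice is 799F/1193R with the bacterial band cut from a gel, but that does not reliably exclude co-amplified organelle rRNA genes. It gives nearly pure bacterial libraries from olive and poplar, and libraries that are over 90% plant from tomato galls. Try it on three shoot extracts and a blank, and classify the reads before booking the run.

If little apple sequence turns up, carry on. Otherwise, design a blocking oligo for each organelle you find, identical to the apple gene and a poor match to bacteria. Order it with a 3′ C3 spacer so that it cannot act as a primer, and put it in the first PCR. If a five- to tenfold excess over primer proves a good opening guess, keep it, and if not, adjust concentration and annealing temperature.

Some labs gain a lot from blockers and others very little. Resequence your pilot extracts with them, looking for a larger bacterial share and the same taxa at matched bacterial depth. Then fix one protocol for all 32 trees, and request at least the bacterial depth where rarefaction levels off divided by your smallest bacterial fraction.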